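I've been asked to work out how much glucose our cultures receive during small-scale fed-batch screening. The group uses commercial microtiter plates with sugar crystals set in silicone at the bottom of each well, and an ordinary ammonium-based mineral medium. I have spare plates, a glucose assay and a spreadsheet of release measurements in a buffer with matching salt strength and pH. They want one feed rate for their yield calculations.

First I need to know which silicone we buy. One high-release version largely ignores ammonium, pH and osmolality. With the standard version, ammonium cuts detectable glucose delivery roughly in half, with little further change past 20 mM, so that spreadsheet could be twofold too generous despite the careful matching. The sugar might be reacting with ammonia before it gets out. Either way, I'll fill our own plates with our real medium, uninoculated, and assay three wells per sampling time. After correcting for evaporation, I'll fit the linear portion with a free intercept and report that slope.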